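A blank CD81 blot seems to say that cultured mouse B cells released no vesicles. Yet with interleukin-4 as the only stimulus, vesicles are present and reliably show a different marker, CD9. Why the stimulus changes the markers is unknown.

Similarly, peptide fibrils lacking the usual 4.8 Å X-ray peak may still contain β-sheets, possibly packed obliquely, which infrared spectroscopy reveals. In both cases, one signal represents a whole class, and an unusual member is recorded as missing.

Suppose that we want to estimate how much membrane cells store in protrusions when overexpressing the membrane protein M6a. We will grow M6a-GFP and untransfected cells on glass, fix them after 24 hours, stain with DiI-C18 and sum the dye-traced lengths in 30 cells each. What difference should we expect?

Here DiI is the single signal, and M6a's tubules, only 100–200 nm wide, are the unusual members. The dye can fill them poorly, possibly because of how it partitions among lipids. Expect too small a difference, since the missed length belongs mainly to the M6a cells.

Identical staining therefore does not ensure equal detection. Trace the GFP itself, giving controls the same tag on a surface membrane protein that induces no tubules. Alternatively, use red tags and stain with 5 µM NBD-C6-sphingomyelin for 1–3 hours, which reaches the tips better. Fixation can also remove or shorten protrusions, so compare tag-channel counts and lengths before and after it in both groups, and measure live if either falls.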